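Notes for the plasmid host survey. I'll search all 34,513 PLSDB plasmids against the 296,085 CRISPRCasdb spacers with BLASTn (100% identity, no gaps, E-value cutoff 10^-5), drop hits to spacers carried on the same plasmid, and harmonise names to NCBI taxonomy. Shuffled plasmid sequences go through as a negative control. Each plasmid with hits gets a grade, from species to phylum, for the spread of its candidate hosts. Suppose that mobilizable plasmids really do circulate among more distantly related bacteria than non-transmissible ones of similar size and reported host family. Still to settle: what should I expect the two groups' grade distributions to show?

Expect the mobilizable plasmids to be shifted toward the broader grades. Among plasmids with hits, a larger share of them should have candidate hosts spanning several genera, families or higher ranks, while the non-transmissible group should be more concentrated at species and genus level. The distributions will overlap, and narrow grades may well be the most common in both. The shuffled sequences should give almost no hits.

The reason is that a spacer records a past encounter between a bacterial lineage and a piece of foreign DNA. Plasmids that circulate among more distant bacteria have more chances to be recorded in distant lineages, and the grade measures that spread.

Requiring 100% identity will lose real matches where the target has mutated since the spacer was acquired. Some plasmids will therefore have no hits, and others will get a narrower grade than they deserve. Could that erase the difference? It would have to remove distant matches much more heavily from mobilizable plasmids than from non-transmissible ones, and nothing here suggests such an imbalance. Both groups face the same rule and the same spacer collection, and comparing similar sizes and host families keeps the amount of target sequence and the database coverage roughly alike. The lost matches may shrink the gap, but its direction should hold. Strict matching also helps with sequences only about 30 to 40 bases long, since a single spurious hit from a distant taxon could raise a grade by several ranks.

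Keep the search settings as they are. Compare the grades within size and host-family strata using an ordinal test, and report the fraction of each group with hits alongside. The expected result is a higher grade distribution for mobilizable plasmids, with the size of the shift depending on how many of their hosts are represented in the spacer collection.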